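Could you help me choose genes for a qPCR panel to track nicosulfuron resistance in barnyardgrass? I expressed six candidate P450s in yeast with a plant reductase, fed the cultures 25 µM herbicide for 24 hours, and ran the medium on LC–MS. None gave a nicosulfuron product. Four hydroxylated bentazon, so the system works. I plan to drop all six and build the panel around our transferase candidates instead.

Keep all six for now. Intact yeast can miss nicosulfuron oxidation that microsomes reveal, probably through poor uptake, and bentazon turnover cannot validate those negatives.

Prepare microsomes and incubate 250 µg protein in 100 µL with 200 µM nicosulfuron and 1 mM NADPH at 28 °C for 20 to 120 minutes. Include empty-vector and no-NADPH controls, plus maize CYP81A9 on nicosulfuron. Look for NADPH-dependent product at m/z 427, confirmed by accurate mass and fragmentation. Choose your panel from these results, accepting blanks only if CYP81A9 works.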